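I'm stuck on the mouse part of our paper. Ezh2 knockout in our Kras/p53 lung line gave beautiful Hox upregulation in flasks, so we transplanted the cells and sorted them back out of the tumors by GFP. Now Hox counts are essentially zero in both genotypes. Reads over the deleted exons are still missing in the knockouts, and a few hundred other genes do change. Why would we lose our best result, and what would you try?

Most likely both results are real. In Kras/p53 lung cells, Ezh2 loss can switch on Hox genes in monolayers yet leave them silent in organoids and tumors. The probable reason is that residual H3K27me3 stays on Hox promoters, while lineage genes such as Foxp2 lose it and respond. EZH1 may maintain it in slowly dividing cells, though that is unproven. The missing exon reads argue against escapers or major host contamination.

The tumor may also lack an activator, such as retinoids from serum or Wnt. Next is selection, where the Hox-high cells were a subpopulation that engrafted poorly. Low-input libraries can also lose modestly expressed transcripts, so first check that genes of similar abundance in flasks survive in the tumor data, and run qPCR for three or four of your best Hox genes. If it's dropout, sort more cells, directly into lysis buffer.

Your cells would have had to silence Hox again, so test this with spike-in H3K27me3 CUT&RUN on flask and sorted cells of both genotypes. Try Ezh1 knockdown or Eed knockout if knockout tumors carry the mark over the Hox clusters.

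Also put sorted tumor cells of both genotypes back in flasks in the original medium and collect RNA at days 0, 3, 7 and 14, alongside cells that were never transplanted. Include 3D cultures in the same medium to isolate the effect of format. A quick return points to the environment. If Hox stays off in flasks, selection or stable silencing is likelier, and RNAscope on the input cells will show whether only a minority expressed it. In that case, transplant several Hox-high clones separately.

While you wait for tumors, grow the original cells in charcoal-stripped serum for about five days, then add 100 nM all-trans retinoic acid or vehicle for 48 hours. Loss and rescue would implicate retinoids. Fix a piece of each new tumor too, so you can look for Hox RNA without dissociation.

For the paper, report Hox as derepressed in flasks and unexpressed in tumors, and build the mouse figure around the few hundred genes that do change. Start with the upregulated ones that lose H3K27me3 in knockout tumors, as these are your best candidates for direct targets, and see whether Foxp2 is among them. Restoring wild-type EZH2 should repress them, while a catalytically inactive mutant should not.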